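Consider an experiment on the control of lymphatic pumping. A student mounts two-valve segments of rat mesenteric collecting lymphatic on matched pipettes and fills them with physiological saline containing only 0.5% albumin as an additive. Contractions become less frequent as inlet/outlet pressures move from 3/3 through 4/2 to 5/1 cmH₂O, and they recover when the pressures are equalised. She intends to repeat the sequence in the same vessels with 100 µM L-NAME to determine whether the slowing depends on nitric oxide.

Proceed with the paired comparison as planned. After the first sequence, allow up to ten minutes at 3/3 cmH₂O and confirm that amplitude has returned to at least 75% of baseline. Add 100 µM L-NAME to the bath for 20–30 minutes, then repeat each pressure setting for two minutes. Express frequency and amplitude relative to the no-flow baseline for each condition. A reduction or loss of inhibition supports a role for nitric oxide.

A different design is needed when segments contain three or four valves. Those rarely respond to such small gradients, probably because their greater resistance reduces shear. They can be made to respond with 1 mM luminal L-arginine, but it competes with L-NAME, so blockade must then be tested in other vessels.

The student's segments have two valves, already slow with flow and contain no added arginine. She therefore has a native response to block and no supplement to interfere with the inhibitor. Neither supplementation nor a separate set of vessels is required, and the ordinary interpretation applies.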